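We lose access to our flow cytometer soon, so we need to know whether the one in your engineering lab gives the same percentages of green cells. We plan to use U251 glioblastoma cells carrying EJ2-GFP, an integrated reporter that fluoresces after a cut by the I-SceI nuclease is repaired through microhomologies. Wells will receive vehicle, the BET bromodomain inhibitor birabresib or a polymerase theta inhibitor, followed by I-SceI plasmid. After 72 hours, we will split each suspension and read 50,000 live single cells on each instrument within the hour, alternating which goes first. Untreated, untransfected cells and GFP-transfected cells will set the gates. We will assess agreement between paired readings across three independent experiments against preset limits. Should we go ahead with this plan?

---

Because both instruments read the same suspension, most of the biology cancels out. Birabresib could lower the green fraction by reducing I-SceI or reporter expression as well as by altering repair, and transfection efficiency will vary between wells. That would matter for a claim about mechanism, but here each half of a sample contains the same true percentage, whatever produced it. The inhibitors simply help you compare the machines over a useful range.

Counting noise deserves a look, since EJ2-GFP usually gives few positives. At 1% green, 50,000 cells yield 500 events, with a relative error of about 4.5%. At 0.2%, they yield 100 events and a 10% error. Paired readings would then typically differ by about 0.06 and 0.03 percentage points through chance alone. That is small enough for a practically important bias to show across your wells and three experiments.

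The instruments could also differ in how they separate dim green cells from autofluorescence, which treatment can shift a little. However, a repaired reporter generally gives a signal well above background by 72 hours, so modest shifts should move few cells across gates set with your negative and positive controls. If one machine does count those cells differently, that is a real disagreement on your own samples, and your comparison is built to reveal it.

Finally, cells might change between readings. GFP has a half-life of roughly a day, so very little is lost within an hour, and alternating the order stops settling or cell death from consistently favouring one instrument. Judging paired differences against preset limits also means that a steady offset cannot pass as agreement merely because the readings correlate well.

Yes, go ahead as planned. I am confident that this design gives you a fair test of whether the two cytometers report the same percentages for your assay.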